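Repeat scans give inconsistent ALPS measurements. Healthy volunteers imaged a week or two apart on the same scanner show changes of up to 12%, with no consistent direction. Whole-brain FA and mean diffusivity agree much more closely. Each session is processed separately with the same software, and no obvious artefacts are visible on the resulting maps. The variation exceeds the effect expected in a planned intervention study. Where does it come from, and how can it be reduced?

The likeliest source is region placement, followed by head position. ALPS is a ratio from a few voxels along fixed axes, so it is sensitive to changes that whole-brain FA and mean diffusivity barely register.

1. Regions land on different tissue. A one-voxel shift can pick up left-right crossing fibres, which raise Dxx even where colour FA looks pure blue or green. Register both sessions to a within-person midpoint template, define the regions once, and check them on colour FA. To help avoid crossings, black out voxels where the ratio of the middle to smallest eigenvalue (λ2/λ3) exceeds about 1.8. Pilot this empirical cutoff and report unmasked values too, since masking can remove real signal.
2. Head angle differs. Dxx, Dyy and Dzz change with rotation, even when the maps look perfect. Reorient the tensors during registration, using FSL's vecreg or DTI-TK, and standardise padding and AC-PC alignment.
3. Noise and subtle motion affect small regions. Denoise, run topup and eddy, use the rotated gradient vectors, and average both hemispheres.
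4. Physiology may contribute a little, so keep scan times consistent.

To separate these, reprocess the worst pairs with shared regions, then add tensor reorientation, and see which step closes the gap. If neither does, scan a few volunteers twice without moving them and again after repositioning. Disagreement without repositioning points to noise or motion.

Finally, calculate the within-person standard deviation across all pairs, since 12% is only the worst case. A smaller group effect can still be detectable, so power the study on that figure, adjust for baseline, and average two acquisitions per visit if needed.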